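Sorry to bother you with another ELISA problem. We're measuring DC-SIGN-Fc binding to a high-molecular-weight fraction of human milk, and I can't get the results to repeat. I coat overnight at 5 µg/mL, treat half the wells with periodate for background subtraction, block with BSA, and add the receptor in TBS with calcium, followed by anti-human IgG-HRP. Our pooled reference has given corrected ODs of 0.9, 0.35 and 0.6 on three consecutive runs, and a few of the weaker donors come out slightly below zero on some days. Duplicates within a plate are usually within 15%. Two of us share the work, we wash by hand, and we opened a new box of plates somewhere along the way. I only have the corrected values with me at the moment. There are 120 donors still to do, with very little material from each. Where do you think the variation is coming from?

My best bet is the periodate subtraction. Oxidation varies with solution age, pH, light and timing, and incomplete treatment leaves real binding that you then subtract. It also creates aldehydes that, unless quenched, can capture receptor or conjugate. That would explain the negative donors, although small negatives can simply be noise. Periodate can even increase a lectin's binding, possibly by exposing resistant inner sugars, though that may not apply to DC-SIGN.

Look at the raw reference ODs before using any more samples, marking each run by operator and plate box. If the treated wells move while the untreated wells hold steady, it's the periodate. If the untreated wells move, suspect handling first, particularly washing and development time. Include 2 mM calcium in the washes and conjugate diluent, since bound DC-SIGN lets go without it, and agree on wash counts and a timed stop. Next come the plates, so check that both boxes have the same surface and reserve one lot. Single-use aliquots of receptor and well-mixed reference will remove freeze-thaw variation.

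Either way, I'd replace periodate with identically coated wells that receive receptor in calcium-free TBS with 10 mM EDTA. To test this, each of you should run the pool on the same day, on both plate lots if available, comparing untreated, periodate, EDTA, mannan (1 mg/mL) and no-receptor wells. EDTA and mannan should both bring the signal close to blank. Signal without receptor suggests that your conjugate recognises milk antibodies, in which case use an Fc-gamma-specific one adsorbed against IgA, or biotinylated receptor with streptavidin-HRP.

If you must keep periodate, use a fresh 10 mM solution in acetate at pH 4.5 for an hour in the dark, then fresh 50 mM sodium borohydride in PBS for 30 minutes before blocking. Give the comparison wells everything except periodate. Try EDTA and mannan on the treated wells too. If they lower the signal, those wells still contain sugar-dependent binding and can't serve as background.

Start the donors once three runs agree within about 20%. Put a dilution series of the pool on every plate and report donors relative to that curve, which absorbs much of the remaining daily variation. Half-area plates will halve your sample use, but switch before validating.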